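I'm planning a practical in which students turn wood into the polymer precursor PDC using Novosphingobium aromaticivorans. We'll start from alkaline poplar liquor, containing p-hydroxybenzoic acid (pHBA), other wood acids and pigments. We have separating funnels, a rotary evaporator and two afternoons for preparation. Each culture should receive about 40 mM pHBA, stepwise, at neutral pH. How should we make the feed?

You need one acid out of several, and will have to neutralize all that you collect. Every unwanted acid then adds cations that the cells must endure.

The tempting method, extracting at pH 2 and evaporating to an oil, can require four ammonium ions per pHBA, probably from this effect. Your cultures would face about 160 mM, beyond the roughly 100 mM they handle well. Even with extra aromatics present, students could conclude that wood is a poor substrate.

Have them extract twice at pH 5.5 with equal volumes of ethyl acetate, after checking recovery yourself. They should back-extract with many portions of plain water, concentrate to about 75 mM pHBA, and neutralize with standardized ammonium hydroxide from a burette. Each group then divides moles of base by moles of assayed pHBA, and repurifies or dilutes if the answer is well above 1.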